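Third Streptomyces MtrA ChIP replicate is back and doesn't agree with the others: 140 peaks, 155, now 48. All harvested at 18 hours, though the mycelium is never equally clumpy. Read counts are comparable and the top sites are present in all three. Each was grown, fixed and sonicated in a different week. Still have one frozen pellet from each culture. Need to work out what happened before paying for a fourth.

My best bet is lower enrichment in replicate three, since keeping the top sites while losing the rest is what a weaker IP looks like. I'll check by comparing signal over input at the peaks shared by the first two, using identical calling settings and equal numbers of deduplicated reads.

- Uneven fixation or lysis is likeliest, given the clumps, and would weaken sites across the board. Springs in the flasks and fresh 1% formaldehyde for a timed 20 to 30 minutes should help.
- Poor shearing or antibody capture comes next. Broad peaks would suggest more sonication, while MtrA left in the supernatant would suggest fresh antibody or beads.
- The culture may have been at a different stage. If particular targets vanish while others hold full strength, I should harvest by growth stage, starting from pregerminated spores.
- High duplication would indicate too little DNA going into the library, so I'd pool IPs.

Next I'll process part of each pellet side by side, checking MtrA by western, shearing to 200 to 500 bp, and running ChIP-qPCR on two strong sites, two lost sites and a negative region. If pellet three recovers, the fault was downstream of harvest and I can sequence that IP. If it alone stays weak, the culture or fixation was responsible and I need a fourth, checked by qPCR before I pay.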